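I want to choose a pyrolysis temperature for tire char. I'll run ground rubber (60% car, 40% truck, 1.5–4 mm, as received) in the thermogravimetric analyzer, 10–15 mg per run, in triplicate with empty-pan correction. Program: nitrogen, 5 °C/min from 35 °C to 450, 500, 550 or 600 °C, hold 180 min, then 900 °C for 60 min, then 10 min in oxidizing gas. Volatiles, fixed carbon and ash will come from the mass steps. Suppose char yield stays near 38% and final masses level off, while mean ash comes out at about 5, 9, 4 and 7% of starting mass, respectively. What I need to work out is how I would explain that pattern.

Ash comes from minerals already in the rubber, chiefly silica, zinc compounds and other fillers. Every run ends with the same hour at 900 °C and the same oxidation, so ash as a share of starting mass should barely depend on the earlier hold. Any zinc loss at 900 °C is common to all runs, and the level final masses argue against unburned carbon.

What does differ is the rubber in the pan. A 1.5 mm particle weighs roughly 2 mg and a 3 mm particle roughly 15 mg, so each run contains one or a few pieces. Could that produce a spread from 4 to 9%? It easily could. Carbon-black-filled rubber leaves a few percent ash, whereas silica-filled car tread can leave 20% or more. One run at 19% with two at 4% gives a mean of 9%. Because silica largely replaces carbon black, and both stay in the char, char yield can remain near 38% while ash varies.

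The zigzag therefore most likely reflects which particles were sampled, and I should not choose 550 °C for its low ash. I will inspect the individual runs, expecting wide scatter and lower fixed carbon wherever ash is high. Then I will cryogenically mill a representative portion of tens of grams, mix it and repeat, checking bulk ash on gram portions in a furnace. The temperature should be chosen by where devolatilization is essentially complete during the hold.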